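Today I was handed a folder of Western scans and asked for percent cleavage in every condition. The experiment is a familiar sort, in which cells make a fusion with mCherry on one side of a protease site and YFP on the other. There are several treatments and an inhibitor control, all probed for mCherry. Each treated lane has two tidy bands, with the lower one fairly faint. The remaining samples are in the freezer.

My instinct is to divide the lower band by the sum, but that counts molecules only if both forms show up equally well. Free mCherry can show up far worse, enough to shrink an estimate fivefold or more. Tidy bands tell me nothing about material missing from the membrane.

So I need the other half of the protein. I'll thaw the samples, probe with anti-GFP and work out that ratio separately. If it comes out much higher, I'll distrust the mCherry numbers. Even a match could mean two similar fragments were lost together, so I also want FRET loss, scaled from intact to completely cut reporter, which involves no transfer.

Could I just multiply by a standard factor? No, the evidence is too narrow for that. I'll try to get completely cut material and blot it beside an equal amount of intact fusion. Their signal ratio, cut over intact, is k, and my answer becomes lower/(lower + k × upper).

For today, I can send signal shares and broad trends, explaining that true cleavage may be far greater and that rankings could change.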